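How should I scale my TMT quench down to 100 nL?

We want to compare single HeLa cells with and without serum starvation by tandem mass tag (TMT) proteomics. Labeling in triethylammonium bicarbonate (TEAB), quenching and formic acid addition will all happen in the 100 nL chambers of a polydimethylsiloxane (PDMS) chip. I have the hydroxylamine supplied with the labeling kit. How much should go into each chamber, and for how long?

Best answer: Leave it out and use Tris. Hydroxylamine followed by formic acid makes bubbles in a PDMS chip and darkens its channels, and the bubbles can shift your sample or stop the flow. Tris consumes the spare TMT without causing either effect, even with your TEAB and acid present.

After labeling, add 20 nL of 200 mM Tris per chamber. Wait a full hour, since on-chip mixing can be slow. Then add 10% formic acid to reach 5% and warm at 40 °C for 55 minutes. Save the kit's quencher for tube work.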